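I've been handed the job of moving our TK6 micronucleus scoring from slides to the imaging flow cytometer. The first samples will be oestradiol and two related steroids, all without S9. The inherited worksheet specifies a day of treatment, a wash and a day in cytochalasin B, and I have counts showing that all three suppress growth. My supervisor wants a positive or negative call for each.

First I'll add a 48-hour treatment, followed by washing and 23 hours in cytochalasin B, with solvent controls also collected at hour 71. Oestradiol can look inactive after one day's dosing, however convincing the toxicity, and the drug-free day doesn't make up the difference. Imaging more cells won't reveal micronuclei that haven't formed. I'll run 4-hour and 23-hour treatments beside it and write "negative" only when all three are valid and show nothing. Support for this timing is slim, and for the other steroids it's simply a precaution.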